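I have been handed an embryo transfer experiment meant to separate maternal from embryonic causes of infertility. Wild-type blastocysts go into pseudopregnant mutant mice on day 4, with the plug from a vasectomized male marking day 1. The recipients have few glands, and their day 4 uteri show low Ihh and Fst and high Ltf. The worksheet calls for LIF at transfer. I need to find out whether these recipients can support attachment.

Healthy embryos won't make a slow uterus ready. These markers suggest lagging progesterone priming, so LIF at transfer could fail merely by coming early. I'll first check whether day 5 recipients resemble day 4 controls, since the precedent is only one line. If they do, I'll give 50 µg LIF intraperitoneally on day 5 and score attachment on day 6 against vehicle-treated recipients. Should decidualization be poor, I'll induce diapause in both genotypes to see whether extra days of progesterone before estradiol and LIF repair it.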